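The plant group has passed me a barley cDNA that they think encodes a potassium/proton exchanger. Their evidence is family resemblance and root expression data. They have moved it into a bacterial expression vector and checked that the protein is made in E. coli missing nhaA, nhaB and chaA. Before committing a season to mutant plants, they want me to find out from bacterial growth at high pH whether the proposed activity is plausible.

I must keep added KCl out of the test broth and set it to pH 8.0. Our usual 87 mM supplement improves the host's own alkali tolerance, so cells with no insert would grow and any rescue would be a matter of degree. Remaining transporters such as MdtM may be responsible, though that is unproven. I could suppress the background at pH 8.5, but then a functional barley protein might fail too, and I would send back a false no.

I will start by weighing out 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre. The first two supply the potassium. Tris base is my only titrant, which rules out KOH and NaOH, and there is no NaCl either. I also need a matching broth at pH 7.0.

Next I will raise four strains in that neutral broth to OD600 1.0. They will carry the barley clone, the bare vector, a known K⁺/H⁺ antiporter, and an antiporter restricted to Na⁺ and Li⁺ to check for rescue by trace sodium. Each goes into both broths at 50 µL per 5 mL. After 24 hours at 37 °C I will measure OD600, without judging clear tubes at breakfast.

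I can interpret the barley tube only if all four grow at neutrality and, at pH 8.0, the known positive grows while neither negative does. Ingredient lots vary in trace cations, so if the pattern is off I will work through pH 7.5 to 8.5 in small steps for the least severe condition that resolves the controls.

These conditions rest on slim evidence from halophile transporters. A plant protein could have lower potassium affinity, so I will repeat a negative with 87 mM KCl beside the vector. If it rescues, I will confirm by acridine orange dequenching in everted vesicles with sodium-free KCl before reporting antiport.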